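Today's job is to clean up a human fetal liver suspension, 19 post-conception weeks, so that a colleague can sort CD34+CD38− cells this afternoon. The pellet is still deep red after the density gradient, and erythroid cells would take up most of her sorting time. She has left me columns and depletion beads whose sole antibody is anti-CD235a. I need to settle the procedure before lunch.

Most people would add the beads and keep the flow-through, and that is right here. I would hesitate over a lineage cocktail containing CD66c or CD33, because both are broadly present on fetal liver CD34+ cells and could pull stem cells onto the column. These beads recognise only glycophorin A, so neither antigen can cause capture. I will count the cells, label them according to the manufacturer's instructions, stay within column capacity and collect the unbound fraction. After the routine viability and recovery count, she can start sorting.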